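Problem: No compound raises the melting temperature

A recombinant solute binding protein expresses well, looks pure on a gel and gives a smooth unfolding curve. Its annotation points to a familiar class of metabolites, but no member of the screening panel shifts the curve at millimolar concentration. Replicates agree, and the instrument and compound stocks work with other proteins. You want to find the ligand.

**Possible cause:** The site may still hold a metabolite from the expression culture. Protein in this state can be flat with its true ligand and yet shift by roughly 10 °C once thoroughly dialysed. Do not dismiss this because excess ligand ought, at equilibrium, to stabilise occupied protein. The screen says little until you have stripped the sample and repeated it.

**Remedy:** Give priority to the first two steps.

1. Dialyse through about four fresh buffer changes, agitating strongly. One bath may fail because only about KD/(KD + [empty protein]) of the ligand is free to escape. For a tight binder, this can be under one percent.
2. Rerun the panel that failed, using 20–40 µM protein and 1–2 mM compounds. Then fill any gaps in the predicted class. A bigger library tested on untreated protein risks the same false negative.
3. If there is still no response, denature in 6 M guanidine hydrochloride, refold with two dialyses and filter. Check for a cooperative melt and screen again. A good melt alone does not demonstrate an empty site.
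4. Confirm shifts of about 2 °C or more by isothermal titration calorimetry, and titrate related compounds too. Small shifts can accompany tight binding, and large ones may yield no binding heat.
5. With accurate concentrations, read the fitted n as the fraction of available sites. If it is far below one, suspect leftover ligand or inactive protein, strip again and see whether n increases.
6. Turn to other chemical classes when stripped protein remains silent.

**Cautions:** This explanation is inferred from a handful of proteins, and its frequency is unknown. Look for a drop in baseline melting temperature, or check occupancy by mass spectrometry. It is less likely when binding is weak or neither host nor medium supplies a ligand. Continued failure can mean a missing compound, a site that is still occupied or incorrect refolding.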